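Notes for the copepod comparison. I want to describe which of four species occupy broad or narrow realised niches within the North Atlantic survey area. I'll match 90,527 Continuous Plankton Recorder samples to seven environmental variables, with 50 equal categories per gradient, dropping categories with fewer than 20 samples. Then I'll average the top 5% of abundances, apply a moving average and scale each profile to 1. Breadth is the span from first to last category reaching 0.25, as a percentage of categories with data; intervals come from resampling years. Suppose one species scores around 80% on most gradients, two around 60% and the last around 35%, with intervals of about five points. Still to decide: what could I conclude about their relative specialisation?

I'll follow a copepod from the sea to the score. The recorder samples near the surface, so it misses animals at depth, and its mesh retains species and stages unequally. A constant catch efficiency disappears when I scale each profile to 1. Only losses that vary along a gradient, such as seasonal descent, change breadth. Those could matter for particular variables, so I am describing the niche of the sampled stages in surface water.

Next, the counts enter categories and I keep the top 5%. In a category with 20 samples, that is a single count, so a freak catch could inflate the peak and push the shoulders below 0.25, especially for a patchy species. But I have roughly 1,800 samples per category on average, smoothing damps spikes, and resampling years would expose dependence on a few catches. Intervals of five points make this an unlikely source of gaps of 20 to 45 points.

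Finally, the span ignores internal gaps and stops at the limits of the surveyed conditions. Smoothing might add a category or two at each edge, at about two points each, but all four species share the same categories and treatment. Truncation could hide a wider range elsewhere, which lies outside my question.

I can conclude that the 80% species is the relative generalist, the 35% species is the most specialised, and the two near 60% are intermediate and cannot be ranked against each other. That describes realised niches on these gradients within the survey area, rather than physiological tolerances.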